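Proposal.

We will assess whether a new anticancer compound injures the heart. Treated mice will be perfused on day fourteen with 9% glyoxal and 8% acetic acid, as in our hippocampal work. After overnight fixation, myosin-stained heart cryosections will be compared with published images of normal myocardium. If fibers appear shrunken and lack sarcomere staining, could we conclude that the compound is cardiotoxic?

Review. The treated tissue would differ from its reference in preparation too, and that preparation was selected for another organ. Methods reused in this way can create abnormalities of their own, which then get charged to the treatment.

Your hippocampal fixative produces both proposed signs of injury in mouse heart without any drug. Why it does so is unknown, but a harmless compound could be condemned.

Please start with plain 3% glyoxal, using 3.75 mL of 40% stock per 46.25 mL PBS, overnight at 4°C. Process vehicle-treated hearts alongside, and confirm that they show striations and closely packed fibers before scoring injury. Merely reducing the acid is inadvisable, as even 0.8% sharply weakens N-cadherin staining. Leave out both acid and ethanol unless a separate test in heart shows a benefit.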